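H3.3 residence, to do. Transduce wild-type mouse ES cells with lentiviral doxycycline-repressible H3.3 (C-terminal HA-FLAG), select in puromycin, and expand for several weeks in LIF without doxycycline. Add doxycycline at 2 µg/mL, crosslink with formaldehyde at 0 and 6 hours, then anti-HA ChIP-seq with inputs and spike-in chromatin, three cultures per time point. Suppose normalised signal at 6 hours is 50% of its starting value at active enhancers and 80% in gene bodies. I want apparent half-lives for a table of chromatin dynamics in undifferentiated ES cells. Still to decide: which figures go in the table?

For a single exponential, the apparent half-life is 6 hours multiplied by ln(0.5) and divided by the logarithm of the fraction remaining. This gives 6.0 hours at enhancers and 18.6 hours in gene bodies. The question is whether any treatment makes these figures unrepresentative.

Weeks of expressing tagged H3.3 could conceivably alter growth or pluripotency. To matter, it would have to shift much of the culture into another state. H3.3 is already abundant in ES cells, small C-terminal tags are generally tolerated, and LIF supports self-renewal, so this is unlikely. Lentiviral integration sites vary across the pool, while puromycin selection and any gradual transgene silencing mainly affect the starting signal, which is normalised out.

The remaining reagents also look benign. Doxycycline can inhibit mitochondrial translation, but six hours at 2 µg/mL should barely change existing respiratory capacity. Formaldehyde can modify the lysine-rich FLAG tag, but the HA epitope has no lysines, and fixation is the same at both times. Neither should appreciably shift the ratios.

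The more substantial point is that doxycycline stops transcription while leaving existing mRNA and soluble histone available for deposition. Replication acts in the opposite direction, diluting the tag. With a doubling time of roughly 12 to 16 hours, dilution alone would leave about 70 to 77%, so 80% in gene bodies suggests some continuing supply or redeposition. This prevents conversion to true residence times, but an apparent half-life legitimately describes the net decline.

The table should list about 6 hours for active enhancers and about 19 hours for gene bodies. Label them as apparent half-lives after doxycycline addition, calculated from two time points and uncorrected for shut-off lag or replication. The gene-body figure is an extrapolation and is the less precise, since 75 to 85% remaining would correspond to roughly 14 to 26 hours.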